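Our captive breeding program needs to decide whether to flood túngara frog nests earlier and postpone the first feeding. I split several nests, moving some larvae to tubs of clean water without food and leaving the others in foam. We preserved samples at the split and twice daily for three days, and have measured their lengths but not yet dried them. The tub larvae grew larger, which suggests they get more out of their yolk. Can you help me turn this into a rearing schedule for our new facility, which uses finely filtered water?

Your schedule depends on whether yolk alone supported that growth. Larvae can fill their guts with biofilm and debris within two days in clean-looking tubs. If yours benefited from that, delaying food in a cleaner facility could leave them hungry.

First, photograph the underside of every preserved larva through a dissecting microscope, opening the belly where necessary. Give separate scores for yolk, foreign material and feces, comparing each age with siblings from the foam. Establish when swallowing began and whether the size gap came earlier.

Next, using only the samples from before ingestion, divide dry tissue gained by dry yolk lost for each nest and treatment. Later larvae cannot be rescued for this calculation by emptying their guts, because digested food may already be tissue.

If the advantage appears only after ingestion, it does not justify postponing food. Feeding's contribution to such growth has not been established, so test early flooding on a small scale with rinsed larvae, your filtered water and frequent tub changes, then recheck the guts. Meanwhile, offer food as soon as larvae can eat.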